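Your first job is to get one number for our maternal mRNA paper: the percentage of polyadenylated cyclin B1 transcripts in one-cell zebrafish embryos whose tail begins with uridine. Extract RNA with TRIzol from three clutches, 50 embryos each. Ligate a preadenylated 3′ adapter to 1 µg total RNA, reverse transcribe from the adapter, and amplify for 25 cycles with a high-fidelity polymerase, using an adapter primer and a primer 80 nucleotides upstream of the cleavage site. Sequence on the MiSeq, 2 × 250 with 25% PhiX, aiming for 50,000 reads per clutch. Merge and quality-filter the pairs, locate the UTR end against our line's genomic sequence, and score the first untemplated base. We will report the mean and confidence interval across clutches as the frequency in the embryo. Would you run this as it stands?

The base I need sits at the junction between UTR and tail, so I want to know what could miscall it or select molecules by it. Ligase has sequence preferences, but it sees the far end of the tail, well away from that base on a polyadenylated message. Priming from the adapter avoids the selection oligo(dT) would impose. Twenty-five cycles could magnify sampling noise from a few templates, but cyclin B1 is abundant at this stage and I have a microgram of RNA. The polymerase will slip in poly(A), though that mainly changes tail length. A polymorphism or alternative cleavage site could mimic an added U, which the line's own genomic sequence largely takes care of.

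Having plenty of templates does not mean that they are all recovered equally, though. Short tails can amplify, cluster and merge more readily than long ones, so if an initial U goes with tail length, I could read every base correctly and still get the wrong percentage. All three clutches would share that error, and neither their confidence interval nor reanalysis of the reads could exclude it.

That shows a bias is possible without giving its direction or size. What I could not work out, and what has been observed experimentally with these libraries, is that they can show U at the first position many times more often than other methods do. The evidence covers few transcripts, and selection for short tails is only one suspected cause.

So I would not run this as the sole measurement. I would split each clutch's RNA between the planned amplicons and a ribodepleted, randomly primed RNA-seq library, aiming for a few hundred cyclin B1 junction reads per clutch. In both, I would require an A tract after the scored base, so that only polyadenylated molecules count. If the estimates agree within their uncertainty, I would report the frequency in the embryo. Otherwise I would give the counts from each and state that the number depends on the method.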